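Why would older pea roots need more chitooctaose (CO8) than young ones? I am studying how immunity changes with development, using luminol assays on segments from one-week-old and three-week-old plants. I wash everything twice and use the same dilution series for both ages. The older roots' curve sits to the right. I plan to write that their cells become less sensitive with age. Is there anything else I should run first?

A CO8 dose curve reflects both how well cells detect the molecule and how fast root chitinases remove it. With Medicago, expect about half to vanish in ten minutes, leaving less potent fragments. Your older roots might simply clear it faster, and two washes cannot stop fresh secretion.

Repeat both ages with chitinase activity suppressed during the assay. Put 5 mm pieces in 200 µL water per well overnight, using similar tissue amounts. Draw off the water and incubate for half an hour in either 1 mm-filtered solvent control or 1 mM acetazolamide. Check for undissolved drug and hold DMSO constant, preferably at 0.1%.

Remove that solution and add 200 µL of assay mix containing CO8, horseradish peroxidase at 10 µg/mL and luminol at 20 µM. **For the inhibited set, make this mix with 1 mM acetazolamide as well.** Pretreatment alone leaves the CO8 exposed once the drug is removed. Start the reader without delay and follow the complete burst, typically for 40 minutes.

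Try 0.1 nM through 10 µM, widening the range if either end fails to flatten. Each age and treatment needs its own no-CO8 background subtracted. Fit response = bottom + (top − bottom)/(1 + (EC50/dose)^h) without sharing maxima, and give both EC50 values per age. Do not just rescale your old values by average CO8 loss, because the burst comes early and longer fragments retain activity.

I cannot tell you how much pea will shift. Check loss and protection in timed bath samples by MALDI-TOF, with 2,5-dihydroxybenzoic acid as the matrix, and examine your stock for shorter oligomers. Because the drug inhibits carbonic anhydrases too, keep pH equal and see whether it changes flg22 bursts or peroxide luminescence in wells lacking tissue.

If those controls are unaffected and the curves converge, degradation probably contributed. A remaining gap supports your interpretation more strongly, although partial protection means the EC50 values are still apparent.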